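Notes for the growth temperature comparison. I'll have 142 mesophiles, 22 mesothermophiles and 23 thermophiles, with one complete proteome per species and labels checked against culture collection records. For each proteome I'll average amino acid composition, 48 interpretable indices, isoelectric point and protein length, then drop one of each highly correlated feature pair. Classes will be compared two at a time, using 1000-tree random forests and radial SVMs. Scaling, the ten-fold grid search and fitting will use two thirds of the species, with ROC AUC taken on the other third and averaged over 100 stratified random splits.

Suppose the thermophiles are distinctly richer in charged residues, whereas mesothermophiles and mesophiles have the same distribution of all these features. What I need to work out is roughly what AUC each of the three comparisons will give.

I begin with the signal available. Averaging over thousands of proteins gives a precise composition for each species, so a distinct excess of charged residues should be easy for either classifier to learn. Mesothermophiles and mesophiles, having the same feature distribution, offer nothing that generalises.

Could about 70 features and only 22 mesothermophiles produce a high score anyway? The models can certainly overfit the roughly 15 in training, but scaling, tuning and fitting never see the test species. Imbalance does not help either: always predicting mesophile gives about 87% accuracy but an AUC of 0.5.

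I also ask what the correlation filter does besides removing redundancy. Applied to all species, it sees the test data, but it ignores the labels, so any leakage should be negligible. If it discards a charge feature, it keeps a close proxy, and the thermophile signal survives.

Finally, the repeated splits could look more precise than they are. A test set of about 7 mesothermophiles and 47 mesophiles gives a null AUC standard deviation of roughly 0.12, so individual splits at 0.3 or 0.7 will occur. Averaging 100 splits reduces that scatter, but reuses the same species and preserves their chance differences. That could leave the mean up to about 0.1 from chance, far short of convincing separation.

I expect roughly 0.95 to 1.0 for thermophiles against mesophiles. Thermophiles against mesothermophiles should be similar, roughly 0.9 to 1.0, and a little noisier because only 30 species are available for training. Mesothermophiles against mesophiles should give about 0.5, plausibly 0.4 to 0.6, with either classifier.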